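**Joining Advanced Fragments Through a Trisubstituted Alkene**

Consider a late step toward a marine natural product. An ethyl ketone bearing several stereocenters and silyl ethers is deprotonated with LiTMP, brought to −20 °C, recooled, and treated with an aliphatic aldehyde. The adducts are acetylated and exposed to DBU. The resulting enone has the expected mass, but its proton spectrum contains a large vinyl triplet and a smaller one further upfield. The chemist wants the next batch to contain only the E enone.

The smaller triplet suggests Z enone, and the first condition to change is the enolization temperature. Adjusting the elimination seems natural, since the alkene forms there. However, complex ethyl ketones enolized above −30 °C can give E/Z ratios near 3:1 despite subsequent cooling and abundant DBU. Limiting the warming to −50 °C favors E strongly.

Add LiTMP (2 equivalents) slowly to a 0.05 M THF solution of ketone at −78 °C. After 30 minutes, hold at an internal −50 °C for 20 minutes. Introduce the aldehyde (1.5 equivalents) at −78 °C and allow 2 hours before a bicarbonate quench. Purify and pool the adducts, then acetylate (4 equivalents of acetic anhydride, 5 of DMAP, THF, 0 °C, 30 minutes) and eliminate (35 equivalents of DBU, THF, room temperature, overnight). Work up both steps at pH 7 and purify.

Determine selectivity from the crude vinyl integrals, assigning E by its α-methyl to γ-proton NOE. The mechanism remains unsettled, and simpler ketones or other bases may behave differently. With an unfamiliar substrate, take small samples enolized at different temperatures all the way to enone.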